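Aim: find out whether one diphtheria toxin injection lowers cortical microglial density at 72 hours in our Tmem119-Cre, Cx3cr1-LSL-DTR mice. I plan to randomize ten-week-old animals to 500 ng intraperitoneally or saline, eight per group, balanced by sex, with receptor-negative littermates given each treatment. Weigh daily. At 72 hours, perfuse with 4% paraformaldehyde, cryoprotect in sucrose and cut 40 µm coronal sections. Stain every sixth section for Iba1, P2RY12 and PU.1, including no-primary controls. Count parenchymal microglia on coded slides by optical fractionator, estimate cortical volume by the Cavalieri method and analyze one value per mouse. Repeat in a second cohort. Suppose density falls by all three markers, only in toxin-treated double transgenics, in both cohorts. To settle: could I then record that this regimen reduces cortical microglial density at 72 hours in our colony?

If this record later proved wrong, my first suspicion would be that microglia had survived but stopped being recognizable. Injured or activated microglia can lose P2RY12, so that stain alone could mimic depletion. However, Iba1 usually persists or rises with activation, and PU.1 marks nuclei regardless of changes in cell shape. Living cells are unlikely to lose all three together.

Could density fall because the cortex swelled? Toxin-induced cell death could cause edema specifically in the double transgenics, which the littermate controls would not reproduce. But the optical fractionator estimates total number independently of volume, and the Cavalieri measurement shows the denominator separately. Dilution by swelling would therefore be visible in the data already being collected.

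I then consider whether the genetics could mislead. Tmem119-driven Cre may act in some cells besides microglia, and Cx3cr1 is expressed by other myeloid cells, but receptor expression requires both conditions. Any remaining off-target killing would matter if a behavioral or physiological effect were being attributed to microglia. Here the claim is only that the regimen lowers their density. Incomplete recombination would weaken that effect, and incoming monocytes positive for Iba1 and PU.1 would tend to conceal it. Neither would readily create a false decline.

The dose also deserves a thought, because 500 ng might make mice unwell. Toxin-treated receptor-negative littermates test for toxicity independent of the receptor, saline-treated double transgenics test for a genotype effect, and daily weights would flag marked illness. Microglia can repopulate quickly, so 72 hours may not capture the lowest density, but the statement makes no claim about the maximum or duration of the loss.

Given the supposed result in both cohorts, I would record that this regimen reduces cortical microglial density at 72 hours in your colony, and I would run the plan unchanged. I am quite confident that the risk of a false conclusion is small, because the wording stays within what was directly measured.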